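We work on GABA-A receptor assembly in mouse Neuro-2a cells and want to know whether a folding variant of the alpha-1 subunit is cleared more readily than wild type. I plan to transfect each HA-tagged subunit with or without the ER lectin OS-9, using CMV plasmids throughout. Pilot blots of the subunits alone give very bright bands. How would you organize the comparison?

Begin by turning the subunits down. At CMV levels, both could outstrip the cell's downstream disposal factors and appear equally stable, even with OS-9 bound.

Try SFFV U3 for the subunits, confirming that it is weaker in Neuro-2a, and keep OS-9 on CMV. Explore 50 to 500 ng of subunit DNA per well of a six-well plate, with total DNA matched, and adopt the lowest level you can quantify. Adjust OS-9 only after that, since too much could blur the difference between variant and wild type.

For each subunit, take the ratio of signal with OS-9 to signal without it. Divide by the corresponding ratio for an unrelated HA-tagged protein in the same backbone. If this surviving fraction decreases at lower expression, go down until it steadies. Include a known OS-9 client, and confirm differences by chase.

This precaution comes from limited, qualitative HeLa evidence, and the capacity limit is inferred. Your own dilution series will show whether the existing plasmids are adequate.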